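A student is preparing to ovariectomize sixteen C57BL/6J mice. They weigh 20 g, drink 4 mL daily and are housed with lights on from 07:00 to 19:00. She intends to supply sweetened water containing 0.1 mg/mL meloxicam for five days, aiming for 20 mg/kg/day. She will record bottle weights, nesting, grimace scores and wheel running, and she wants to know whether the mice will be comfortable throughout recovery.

Question 1. Does reaching her target provide continuous cover?

It does not. The total is correct, since 0.1 mg/mL × 4 mL/day ÷ 0.020 kg is 20 mg/kg/day, but most is swallowed at night. Once drinking stops, the fraction left is 0.5^(hours ÷ half-life). With meloxicam's half-life of about 2.3 hours, 16% of the 07:00 level remains at 13:00 and 3% at 19:00. Occasional sips will not reliably keep plasma above the estimated therapeutic minimum of 390 ng/mL. Whether pain returns is uncertain, since that threshold comes from dogs and cats and effects in tissue may persist.

Question 2. What should she give instead?

She should agree on another drug or route with her veterinarian. Her planned course can already cause gut inflammation, marked weight loss and peritonitis, and females are particularly vulnerable. Increasing it adds danger, while starting early cannot stockpile a drug that clears so quickly. Carprofen is a better-supported choice for the bottle, provided she confirms its efficacy and covers the operation and early recovery separately. A single 5 mg/kg subcutaneous meloxicam injection offers only about six hours of estimated cover. Once- or twice-daily injections therefore leave gaps, and frequent ones risk toxicity.

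Question 3. How should she check an untested replacement?

She should measure plasma near 07:00 and 19:00, both early and late in the course, because morning values conceal the trough. She should examine several sections of stomach and small intestine, since lesions are patchy and normal nests and faces cannot exclude them. Validation should include males before the regimen is adopted for both sexes. Finally, she needs treated, unoperated mice to show what the drug does to her pain measures. On meloxicam, for example, running may temporarily drop by nearly half without any surgery.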